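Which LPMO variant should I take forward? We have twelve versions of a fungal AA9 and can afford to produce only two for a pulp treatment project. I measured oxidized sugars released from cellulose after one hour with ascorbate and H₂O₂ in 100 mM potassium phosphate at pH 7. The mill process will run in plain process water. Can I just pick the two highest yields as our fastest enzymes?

Not yet, because your ranking may reflect phosphate tolerance. Phosphate can shorten the working life of some LPMOs and slow their copper reduction about tenfold. Slower reduction costs product only when re-reduction becomes limiting, so a fast variant could start normally, die early and rank last.

Record full progress curves in phosphate and matched MOPS. Compare initial slopes, add fresh enzyme at plateaus with peroxide remaining to detect inactivation, and lower ascorbate to probe reduction. Sensitivity cannot be assumed or corrected uniformly, so check each variant, then confirm your finalists in process water.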